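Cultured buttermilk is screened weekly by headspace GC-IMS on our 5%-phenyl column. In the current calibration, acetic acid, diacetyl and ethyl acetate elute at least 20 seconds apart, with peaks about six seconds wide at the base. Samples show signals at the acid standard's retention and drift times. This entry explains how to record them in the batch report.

1. Check the calibration, because separation varies between laboratories. Where these compounds overlap, ethyl acetate and diacetyl can impersonate acetic acid that is itself undetected, and an acid-rich control is needed. Ours are fully resolved, so that confusion does not arise.

2. Compare both coordinates with the day's acid standard, as usual, to catch instrument drift.

3. Record matching signals as acetic acid, since neither aroma compound elutes there. Keep the existing settings, because a hotter drift tube or polar column would have no overlap to fix.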